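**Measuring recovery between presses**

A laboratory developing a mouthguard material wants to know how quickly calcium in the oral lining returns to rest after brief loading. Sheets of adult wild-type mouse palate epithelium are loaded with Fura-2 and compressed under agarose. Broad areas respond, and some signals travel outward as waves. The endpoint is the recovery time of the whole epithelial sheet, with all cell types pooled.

A field average suits this purpose. Register the images, remove frames that are out of focus, and subtract background at each excitation wavelength. Calculate the 340/380 nm ratio over a fixed area of tissue, then measure the time from its peak until it has fallen halfway back to baseline. Keep field size, probe displacement, and agarose thickness constant, and summarize by mouse.

Regional signals become misleading when they are credited to Merkel cells. Other oral epithelial cells also respond to compression, and a supposedly selective driver such as Atoh1-CreERT2 can label mostly those cells. A claim about Merkel cells therefore needs individual cell measurements and a label checked against keratin 8.

This laboratory's endpoint pools all cell types, so there is no identity to get wrong. The non-Merkel responses, including the waves, belong in the measurement, and restricting it to Merkel cells would discard much of the activity of interest. Report the value as the half-recovery time of palatal epithelium.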